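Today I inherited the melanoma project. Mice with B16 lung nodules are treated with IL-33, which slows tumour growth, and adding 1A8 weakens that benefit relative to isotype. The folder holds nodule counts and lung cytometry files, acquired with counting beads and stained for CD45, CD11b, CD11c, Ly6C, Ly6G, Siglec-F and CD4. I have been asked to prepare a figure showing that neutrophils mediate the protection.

IL-33 fills lungs with eosinophils, and in that type 2 environment some may display Ly6G. If 1A8 took them out too, I could be naming the wrong protector.

I'll look for Ly6G on eosinophils from the IL-33 plus isotype mice, repeating the stain with a fluorescence-minus-one control if necessary. Then I'll regate everything without that marker, since it is masked in treated animals and could exclude susceptible eosinophils in controls. My eosinophils will be high-side-scatter, CD11b-positive, Siglec-F-positive and CD11c-low. Tumour-associated neutrophils can carry Siglec-F too, so I need sorted cytospins.

The beads will give me absolute eosinophil, neutrophil and CD4 counts, and each percent loss is 100 × (1 − treated / isotype).

Preserved eosinophils would let me argue for neutrophils. Any clear fall means requesting anti-CCR3 and its own isotype, with neutrophils spared and eosinophils depleted at least equally. If protection survives that, neutrophils remain a supported explanation. If it weakens, I'll need 1A8 in eosinophil-deficient hosts to find a separate role.

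My provisional caption will read, "Anti-Ly6G weakens IL-33-mediated protection."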